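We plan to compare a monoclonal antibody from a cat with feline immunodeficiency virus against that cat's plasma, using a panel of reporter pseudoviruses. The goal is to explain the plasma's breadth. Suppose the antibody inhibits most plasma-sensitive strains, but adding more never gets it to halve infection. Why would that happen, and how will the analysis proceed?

Some HIV-1 antibodies plateau like this, and the cause is unknown. IC50 scoring mislabels their activity as resistance. One of them, CAP248-2B, matches donor plasma at a 20% cutoff in TZM-bl assays, and we will test whether this feline antibody does likewise.

We will score all strains at the concentration giving 20% absolute inhibition (IC20), rejecting calls where an irrelevant antibody also reaches 20% and requiring weak neutralizers to remain narrow. If sensitive strains overlap and IC20 shows a strong negative Spearman correlation with plasma ID50, we will retain the antibody as a candidate.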